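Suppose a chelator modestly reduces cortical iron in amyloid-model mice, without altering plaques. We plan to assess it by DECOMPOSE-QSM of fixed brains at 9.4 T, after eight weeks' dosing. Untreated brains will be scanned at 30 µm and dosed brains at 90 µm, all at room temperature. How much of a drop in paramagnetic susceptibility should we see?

Your contrast includes a change of voxel size as well as a drug. Whenever opposing contributions are estimated from data too coarse to show their sources, their balance can drift, and that drift adds to any real effect.

Here it probably comes from diluting small diamagnetic plaques and undersampling their fields. It happens to run against your drug, so you could see a reduced drop, none, or even a rise, and abandon a working chelator.

In this preparation, 90 µm voxels yield a higher paramagnetic mean than 30 µm voxels, alongside a weaker diamagnetic one. No standard factor corrects this. Scan both groups near 30 µm, or crop the untreated k-space to 90 µm at constant field of view and repeat every step from unwrapping to decomposition, preserving physical kernel sizes. Estimate the drug effect from that matched comparison alone.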